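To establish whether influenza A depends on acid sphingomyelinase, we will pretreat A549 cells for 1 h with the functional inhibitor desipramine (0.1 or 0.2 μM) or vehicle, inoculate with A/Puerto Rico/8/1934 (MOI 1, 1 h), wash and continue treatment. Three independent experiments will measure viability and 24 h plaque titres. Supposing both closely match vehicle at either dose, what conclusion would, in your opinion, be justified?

A negative inhibitor result is informative only if the target was inhibited. Desipramine does not directly block the active site of acid sphingomyelinase. It is a weak base that accumulates in lysosomes and displaces the enzyme from their inner membranes, allowing its degradation. This requires substantial drug loading, and cell experiments typically use roughly 10 to 50 μM to remove most activity within hours.

The proposed 0.1 and 0.2 μM are about a hundredfold lower. Such concentrations can act on monoamine transporters, and prolonged exposure may permit some lysosomal accumulation, but one hour is unlikely to deplete the enzyme before viral entry. Binding to plastic or medium protein, and any drug-free inoculation or wash, would only reduce exposure further. Continued treatment cannot affect entry that has already occurred. Most activity will probably remain, so unchanged titres are expected whether or not the virus needs the enzyme. Normal viability says nothing about target engagement.

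Raising the dose brings a second problem, because weak bases can raise endosomal pH and impair influenza fusion independently of sphingomyelinase. That is unlikely to matter at the present doses but could mislead at effective ones.

The justified conclusion is only that 0.1 to 0.2 μM desipramine, on this schedule, does not detectably alter viability or PR8 yield. Independence from acid sphingomyelinase would not be established. The experiment should be repeated at roughly 5 to 25 μM, with viability checked and enzyme activity measured at inoculation and harvest, and confirmed by SMPD1 knockout or knockdown.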